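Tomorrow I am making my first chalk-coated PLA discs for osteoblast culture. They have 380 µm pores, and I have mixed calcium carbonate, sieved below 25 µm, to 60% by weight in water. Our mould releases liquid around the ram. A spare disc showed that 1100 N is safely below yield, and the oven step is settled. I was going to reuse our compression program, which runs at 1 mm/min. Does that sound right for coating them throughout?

Set the ram to about 150 mm/min and run directly to 1100 N, then stop. Your existing program would reach that load too, but leave the discs poorly coated. It gives water minutes to escape, which probably makes the chalk too thick to flow into even generous pores.

Try a spare first, and bring the cutoff down if the force overshoots, preserving the fast approach. This advice rests on early observations, so weigh a finished disc and split it to inspect the middle. If coverage disappoints, check the actual ram speed first.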